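Does your assay reach the event you want to report? Human B cells can phosphorylate the messenger STAT6 briskly after receiving the cytokine IL-13, yet respond poorly next day, because a shortened receptor starts the signal while hindering what follows.

Likewise, a drug can stop juvenile liver flukes moving while their membranes and enzymes stay intact for days, so counting motionless parasites exaggerates killing. Each assay treats an early effect as proof of a later outcome that may never follow.

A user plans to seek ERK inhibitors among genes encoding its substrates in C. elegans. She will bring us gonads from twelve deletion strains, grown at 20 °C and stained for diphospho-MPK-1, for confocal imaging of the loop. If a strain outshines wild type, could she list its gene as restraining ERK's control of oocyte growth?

This screen also records only a start. Phospho-MPK-1 corresponds to phospho-STAT6 or stillness, and oocyte growth to the later response or death. Her list could therefore include genes that restrain nothing.

It could even include helpers. Deleting rskn-1 brightens the loop but suppresses activated let-60 Ras and enhances weak mpk-1. A bright loop thus identifies only a candidate. We advise imaging early pachytene too, where premature activation is linked to Ras-driven small oocytes. Test lip-1 locally before using it as a standard, because reports of its direction conflict. Then cross each hit into both backgrounds at 20 and 25 °C. Losing a true inhibitor should worsen activated let-60 and relieve weak mpk-1.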